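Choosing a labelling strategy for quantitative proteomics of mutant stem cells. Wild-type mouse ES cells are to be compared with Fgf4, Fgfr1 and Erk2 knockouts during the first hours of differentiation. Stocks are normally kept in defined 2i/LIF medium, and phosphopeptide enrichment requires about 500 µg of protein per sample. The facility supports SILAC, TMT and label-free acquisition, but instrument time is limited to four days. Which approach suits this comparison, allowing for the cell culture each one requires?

I would use TMTpro 18-plex. Labelling happens after lysis, so no line needs labelling medium, and multiplexing fits the four days.

1. Run three biological replicates, each as one plex containing four genotypes at four times (for example 0, 0.5, 2 and 6 hours) plus two pooled references.
2. Allow about 10 million cells per sample, confirming protein yield in a pilot. Fgf4 nulls can slow severely in long-term serum-free 2i/LIF, so expand them on fibronectin with 10% FBS added, checking your line's yield by counts. Give all four lines the same serum history, and remove serum at least a day beforehand, as it affects signalling.
3. Withdraw 2i/LIF identically, since ERK rebounds within minutes, and lyse on the plate with phosphatase inhibitors.
4. Digest 500 µg, enrich by Fe-IMAC and then label, which saves considerable reagent. Enrich each replicate's samples together to limit variation.
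5. Run eight fractions per plex on two-hour gradients. That takes roughly two and a half days with overheads, leaving time for unenriched samples to correct for protein abundance.

Label-free DIA is the better choice if the facility has a fast instrument and routinely uses it for phosphopeptides, or if you want more time points. It needs the same culture and avoids ratio compression, but gives more missing values.

SILAC fits least well. It offers only three channels and requires arginine- and lysine-free medium, dialysis of any serum, at least five doublings per line, and checks for incorporation and arginine-to-proline conversion.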